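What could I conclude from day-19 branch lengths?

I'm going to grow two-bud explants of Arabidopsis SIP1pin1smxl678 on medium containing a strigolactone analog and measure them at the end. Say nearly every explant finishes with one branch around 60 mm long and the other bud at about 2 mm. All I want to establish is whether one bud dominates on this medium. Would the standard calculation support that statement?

**Best answer**

Divide the longer length by the two lengths added together, explant by explant. That is the relative growth index, where 0.5 means equal branches and 1 means total dominance. Your example gives 60/62, or about 0.97, and you can take it at face value.

The index misleads when a second bud catches up. That often happens in SIP1pin1smxl678 explants: the first bud dominates, quits growing, and then the other elongates. The final score drops and the early imbalance disappears from view. Someone interpreting a low or middling score in this line needs daily lengths, with one bud plotted against the other, to recover the order of events.

Your smaller bud, though, would still be just 2 mm long. It cannot have caught up or had an earlier spell as a long leading branch, so there is no hidden change of leader for daily readings to uncover. This holds whatever is keeping it small.

Keep your single measurement. Score the explants that grew, give their percentage of the total separately, and, with lengths like those, report strong dominance by one bud through day 19.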